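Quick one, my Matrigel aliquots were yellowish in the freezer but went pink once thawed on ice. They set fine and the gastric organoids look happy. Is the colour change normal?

Yes, that's normal. The phenol red in Matrigel changes colour as carbon dioxide and the bicarbonate buffer shift the pH during freezing and thawing, so frozen aliquots often look yellow and turn pink again once thawed. The colour evens out in the incubator at 5% CO2.

Since yours set properly and the organoids look happy, carry on using them, thawing on ice as you are and keeping refreezing to a minimum.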